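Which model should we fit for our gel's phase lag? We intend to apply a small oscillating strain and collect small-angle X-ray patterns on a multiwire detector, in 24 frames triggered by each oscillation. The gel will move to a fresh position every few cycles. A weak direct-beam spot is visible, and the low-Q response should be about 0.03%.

Radiation damage should be modest, since you keep exposing fresh gel. Before choosing a model, consider that the drive also times the recording. Any instrumental ripple tied to that timing survives averaging, and two waves of equal frequency add to give one with a different phase.

A detector ripple could thus advance or delay your apparent response, and you would credit the gel with a relaxation time that it doesn't have.

A multiwire neutron detector can show such a ripple, near 0.07% per pixel and staggered between rows, probably from its readout. It looks like changing transmission in a beam spot and spreads along wires to low Q. Your X-ray detector may differ, so check it with a solvent blank, keeping the drive, trigger, frames, geometry and beamstop identical and the statistics comparable. Don't normalize either run by the spot. Remove each run's cycle mean and, unless the blank's remainder is negligible, subtract both its sine and cosine components from the gel's. Calculate the lag from that difference.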